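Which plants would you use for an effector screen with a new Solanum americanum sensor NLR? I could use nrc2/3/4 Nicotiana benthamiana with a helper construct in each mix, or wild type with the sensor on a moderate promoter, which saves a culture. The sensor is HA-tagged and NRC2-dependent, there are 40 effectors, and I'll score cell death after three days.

The saving comes from letting the host supply half of the switch. Halves drawn from different species sometimes turn on as soon as they meet, and you can't leave out the half that the host makes.

In wild type, that half is the native NRC helpers. A bad match would make all 40 effectors look positive and cost you the screen.

Foreign sensors can activate N. benthamiana's NRCs without an effector, and turning down the promoter may not help. Take the knockout, unless a pilot shows your sensor to be quiet and functional in wild type. Start with S. americanum NRC2 under 35S, since adding back the N. benthamiana version can restore the unwanted death. Check that your helper causes no death alone or with the sensor, and that it supports a known compatible pair. Then co-deliver sensor, helper and each effector, keeping one spot per leaf without effector.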